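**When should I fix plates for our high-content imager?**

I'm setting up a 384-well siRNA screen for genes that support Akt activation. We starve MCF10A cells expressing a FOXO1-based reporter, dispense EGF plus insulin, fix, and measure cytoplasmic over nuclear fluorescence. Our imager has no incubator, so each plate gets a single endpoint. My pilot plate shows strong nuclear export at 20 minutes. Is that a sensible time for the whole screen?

**Best answer:** Fix later. For roughly an hour after this stimulus, some export is independent of Akt, so a real hit could look weak at 20 minutes. Fixation captures that extra export too, and subtracting unstimulated wells leaves it in.

First fix a time series containing unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib. Expect the inhibited ratios to rise briefly and then fall. Choose an endpoint, probably 90 minutes or later, at which both drugs hold the ratio near or below the unstimulated level and vehicle wells are still high.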